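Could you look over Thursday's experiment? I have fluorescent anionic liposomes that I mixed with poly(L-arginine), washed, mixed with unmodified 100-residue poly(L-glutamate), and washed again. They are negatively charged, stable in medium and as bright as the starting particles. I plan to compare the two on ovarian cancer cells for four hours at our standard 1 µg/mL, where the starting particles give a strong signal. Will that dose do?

Yes, keep your standard dose. Poly(L-glutamate) becomes a shield when densely attached by its ends, costing roughly ninety percent of association. Yours is adsorbed onto a polycation, which tends to give about a tenfold gain instead. Those numbers reflect a single ovarian line, and grafting can even help with other polymers, such as hyaluronan on CD44-rich liver cancer cells.

Go ahead with layered, bare and untreated wells on one plate. Wash, read, subtract the untreated value, and report layered divided by bare. You need no extra lipid.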